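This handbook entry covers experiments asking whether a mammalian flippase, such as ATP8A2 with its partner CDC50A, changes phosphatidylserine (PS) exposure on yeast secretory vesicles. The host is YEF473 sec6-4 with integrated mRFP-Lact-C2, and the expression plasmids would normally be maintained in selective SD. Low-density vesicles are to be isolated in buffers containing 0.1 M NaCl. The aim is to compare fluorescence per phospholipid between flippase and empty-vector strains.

1. Arrange to grow the cells in YPDA if possible, for instance by integrating the flippase constructs. After growth in SD, vesicles with no PS give around two-thirds of the host's signal, a background four to five times that in YPDA. Raw percentages can therefore badly understate a change, and a fall of one-third can represent total loss.

2. Check that each strain survives 2 h at 37°C in YPDA. Some strains with disturbed flippase activity die in large numbers during this shift.

3. Prepare vesicles from a cho1Δ host in every medium used, supplying 1 mM ethanolamine where growth requires it. This strain makes no PS and so shows the assay's floor. Measure it in your own dropout recipe, to which the two-thirds figure may or may not apply.

4. Confirm that the empty-vector host reads clearly above cho1Δ across replicates. That gap shows that the assay is detecting PS.

5. Before adjusting any numbers, compare fluorescence per phospholipid for the host, cho1Δ and the host expressing Lact-C2-AAA, using identical supplements. The AAA probe is deficient in PS binding, so it checks the background in cells that still make PS.

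6. If both negative controls are low, compare flippase and vector directly, because correction would change little.

7. If both are high to a similar degree, begin by subtracting the cho1Δ value from each sample. Show the raw values too, as the corrected ones are of uncertain accuracy. Subtraction takes the background to be equal in all strains and the probe to be linear, and it enlarges the relative error.

8. If the negative controls conflict, neither can be taken as the sole baseline. Repeat in YPDA or, where plasmid selection makes SD essential, report the flippase's effect against both.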